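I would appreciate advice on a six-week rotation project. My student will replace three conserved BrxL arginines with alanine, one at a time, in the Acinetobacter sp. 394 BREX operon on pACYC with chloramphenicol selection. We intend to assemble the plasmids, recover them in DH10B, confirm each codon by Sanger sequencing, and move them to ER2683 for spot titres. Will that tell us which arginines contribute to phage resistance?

Drop the DH10B step and sequence more than the codon. Almost all clones recovered that way can have disabling changes elsewhere in the operon, making all three arginines look essential. Going directly into ER2683 gives intact clones and is the best bet, although the contrast could also reflect how good the fragments or assemblies are.

Have your student make and check each change in a plasmid holding only brxL. They should amplify the altered gene plus two overlapping fragments spanning the rest of the operon plasmid, gel-purify all three, and perform Gibson assembly. That mixture goes straight into ER2683, with chloramphenicol at 25 µg/mL.

Order full plasmid sequences from several colonies per mutant before any phage work. Then spot phage dilutions on correct clones alongside wild type, empty vector and a brxL deletion, using three or more independent cultures. The empty-vector titre divided by the mutant titre gives fold protection.

Have competent ER2683 ready in the first week, and keep the verified plasmids in it throughout the project.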